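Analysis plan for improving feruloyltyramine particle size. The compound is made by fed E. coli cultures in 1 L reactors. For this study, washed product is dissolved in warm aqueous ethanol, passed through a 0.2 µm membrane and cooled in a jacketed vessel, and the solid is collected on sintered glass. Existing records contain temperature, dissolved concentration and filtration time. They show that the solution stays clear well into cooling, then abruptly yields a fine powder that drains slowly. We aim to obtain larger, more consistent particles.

A dissolved concentration curve shows how supersaturated a liquid was, but it does not establish how well the solid will filter. This matters when feruloyltyramine precipitates in a live culture and must be separated from cells on a coarse filter. There, seeds added at feed start can flatten the curve yet worsen clogging, so such broths are best left to nucleate alone and filtered fresh.

Our solid forms from a membrane-filtered solution during controlled cooling. It contains no cells, and no conversion is continually supplying new product. This is ordinary recrystallization, and sudden late nucleation is a standard reason to seed. We will therefore seed as usual.

1. We will measure solubility across the working temperatures in the actual solvent mixture, and record the cloud point at the intended concentration and cooling rate.
2. We will express supersaturation as dissolved concentration divided by solubility at the same temperature.
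3. We will add pure, sieved seeds at 1% of the expected crystal mass, at a temperature between saturation and the cloud point, and confirm that they persist.
4. We will hold for an hour, then cool slowly enough to avoid a second burst of nucleation.
5. We will run three seeded and three unseeded batches in random order, matching starting material, stirring and cooling profile.
6. We will filter equal volumes through the same grade and area of glass at the same vacuum. Filtration time will be the primary outcome, and microscopy will provide particle size.
7. We will dry each cake and assay its mass purity. Recovery will be the product mass in the cake, minus seed mass, divided by the product mass initially dissolved.

We will report every batch and adopt seeding if filtration becomes faster without loss of purity or recovery.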